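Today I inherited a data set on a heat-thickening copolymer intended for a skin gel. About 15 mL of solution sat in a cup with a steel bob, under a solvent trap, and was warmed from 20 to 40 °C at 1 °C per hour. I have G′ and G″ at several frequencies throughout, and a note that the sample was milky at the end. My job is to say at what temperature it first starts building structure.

Before reading anything off, I need to decide whether I trust the temperature axis. With this much liquid and metal, heating at a degree or two per minute can make a transition appear too low. A sensor that trails the sample would explain it, although that explanation is unproven and experience elsewhere is mixed. Anyone heating that quickly should run a series of rates, see which way their own onset moves and use the range where it levels off.

This run, though, went at one degree per hour. The offset is roughly the rate multiplied by the difference between the two lag times. Even a difference of three minutes would give only 0.05 °C, which is far too small to matter for this formulation. I have no reason to book more instrument time.

I will mark where G′ lifts from its baseline, make sure that the frequencies agree, and quote the logged temperature. My summary will describe it as a pre-gel onset, because the first associations can form before either a network or any milkiness appears.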